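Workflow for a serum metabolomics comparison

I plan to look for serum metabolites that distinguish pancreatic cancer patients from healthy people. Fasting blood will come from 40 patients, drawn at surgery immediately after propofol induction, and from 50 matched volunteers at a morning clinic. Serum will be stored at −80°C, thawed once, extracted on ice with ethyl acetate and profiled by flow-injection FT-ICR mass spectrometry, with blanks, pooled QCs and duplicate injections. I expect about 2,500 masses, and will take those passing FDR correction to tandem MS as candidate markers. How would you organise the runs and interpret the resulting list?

I first ask what enters the patients' blood that never enters the volunteers'. Propofol itself is a recognisable small molecule, but it normally comes in an emulsion of about 10% soybean oil, 1.2% egg phospholipid and glycerol. An induction dose of roughly 15 mL delivers 1.5 g of triglyceride into about 3 L of plasma. That adds around 0.5 g/L to a fasting level near 1 g/L, and a draw immediately afterwards allows little clearance. Individual linoleate-rich species could rise severalfold.

Next I consider the ethyl acetate, which readily extracts that oil and some phospholipid. With flow injection, everything ionises together, so the added lipid can also suppress unrelated ions. I would expect both increases and apparent decreases, and deleting propofol peaks would not fix them. Tandem MS would identify many hits as ordinary human lipids without revealing their source.

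Blanks, pooled QCs and duplicates could all look excellent, and FDR correction would pass these differences because they are reproducible. Every patient is exposed and no control is, so statistical adjustment cannot separate cancer from anaesthesia.

I would therefore change the collection first, drawing patients' fasting blood before any drugs or infusions, ideally at the same morning clinic with identical tubes and clotting times. Paired samples before and after induction, plus serum spiked with the emulsion, would map the artefact. I would then randomise extraction and injection order in balanced batches, with pooled QCs every eight or so injections. As planned, I would read the list as cancer plus induction effects, probably rich in emulsion lipids, and would call nothing a candidate marker until it held in pre-induction serum.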